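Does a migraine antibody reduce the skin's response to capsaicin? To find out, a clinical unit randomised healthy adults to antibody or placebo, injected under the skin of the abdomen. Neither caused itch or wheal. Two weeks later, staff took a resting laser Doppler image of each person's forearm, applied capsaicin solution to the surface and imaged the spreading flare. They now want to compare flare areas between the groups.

The usual estimate is treated flare minus placebo flare. It can mislead when the pretreatment is injected into the imaged skin, because injections can dilate vessels without itching or whealing. Intradermal saline, at 100 µl, gives around 3 cm², and including 1 mg furosemide adds another 3–4 cm². Those sizes are tentative and findings differ between laboratories, so anyone injecting locally should first check with injection-only scans.

To see whether that matters here, write the measured area approximately as A = C + J, where C is the challenge response and J is the injection's own flare. Subtracting groups gives ΔA = ΔC + ΔJ. The usual estimate thus works when ΔJ is zero.

These injections went into the abdomen a fortnight earlier, so J on the forearm is zero in both groups, and ΔA = ΔC.

Proceed normally. Threshold each image at its resting mean plus two standard deviations, multiply the contiguous pixels above threshold by pixel area, and report the difference in group means at matched times, with a confidence interval.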